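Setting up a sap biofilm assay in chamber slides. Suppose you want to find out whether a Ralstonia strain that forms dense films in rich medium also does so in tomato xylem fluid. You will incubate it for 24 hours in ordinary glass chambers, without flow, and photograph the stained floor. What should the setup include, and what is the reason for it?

If staining in sap is sparse, compare bare glass with glass coated in carboxymethyl cellulose–dopamine before recording a negative. Subtract stained cell-free blanks for each surface, because retained dye could pass for biofilm.

The reason is that bare glass can limit biofilm in sap. Coating increases coverage about sixfold in tomato sap, as far as one strain goes. Why it helps is unsettled: it may imitate vessel cellulose or merely wet better. Use it if your blank-subtracted coverage rises, and otherwise investigate nutrients, time and flow.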